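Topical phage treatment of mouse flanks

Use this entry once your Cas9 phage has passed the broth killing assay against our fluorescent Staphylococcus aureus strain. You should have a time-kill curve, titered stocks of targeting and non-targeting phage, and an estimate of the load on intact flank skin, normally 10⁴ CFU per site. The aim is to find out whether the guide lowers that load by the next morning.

1. Apply phage in hydrogel. Plain buffer dries in roughly 15 minutes and can leave no measurable killing, probably because cells must stay hydrated to express Cas9 after the phage has adsorbed.
2. Test a sterile, preservative-free gel against both phage and strain, since harm to either distorts the counts.
3. Gently fold 10 µL of stock at 5 × 10⁸ particles/mL into 40 µL of gel just before use. This supplies 500 particles per CFU.
4. Make matching non-targeting and phage-free gels, because moisture alone affects growth.
5. Under anesthesia, coat the entire site using a positive-displacement pipette, which handles viscous material accurately. Let mice recover singly without loose bedding so the layer stays on.
6. Pilot how long the flank stays wet, because this should span your time-kill curve. If it falls short, add gel or a non-absorbent cover in all groups, and recover bacteria from covers at harvest.
7. Subtract targeting from non-targeting mean log₁₀ CFU to isolate the guide's effect. Evidence for gel is limited, so initially include both phages in buffer too.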